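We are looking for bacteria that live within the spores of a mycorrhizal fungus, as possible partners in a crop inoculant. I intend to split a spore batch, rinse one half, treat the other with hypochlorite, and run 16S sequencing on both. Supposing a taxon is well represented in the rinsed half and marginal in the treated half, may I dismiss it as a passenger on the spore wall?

Look inside the spores before dismissing it. Wall bacteria do give that pattern, but so does a chlamydial symbiont found both inside and on the alga Cladocopium. Its drop might reflect a largely external population, or it might come from bleach harming its DNA inside the host more than that of other bacteria. Whether the lesson carries over to your spores needs checking.

Fix some rinsed spores without any hypochlorite. Carry out fluorescence in situ hybridization with a probe for the taxon, and use an antisense probe as the control. Record confocal stacks from a few dozen positive spores, then count cytoplasmic and wall-bound signals in orthogonal planes. Definite cytoplasmic signal means that some of the population lives inside, which transmission electron microscopy can confirm. Signal only on the wall indicates attachment in those spores.

While you wait, quote both read percentages without converting their ratio into an internal fraction, as they are shares of different totals. Carry the taxon forward as a closely associated inoculant candidate whose location is still to be determined.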